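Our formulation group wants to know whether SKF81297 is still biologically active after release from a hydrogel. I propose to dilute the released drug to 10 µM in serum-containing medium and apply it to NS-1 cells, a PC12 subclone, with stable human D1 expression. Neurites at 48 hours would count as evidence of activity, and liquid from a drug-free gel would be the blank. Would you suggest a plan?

Neurites alone would mislead you, because these cells grow them when their own dopamine stimulates D1. Even an inactive sample could pass.

Put 10 µM reserpine in sample and blank wells to deplete that dopamine. Run reserpine alone too, and reserpine with fresh 10 µM SKF81297, which restores growth by 48 hours. You may culture and seed in 10 µM haloperidol, washing thoroughly before dosing, but you will still need reserpine. Call the released drug active only if it exceeds both reserpine alone and the reserpine-treated gel blank.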